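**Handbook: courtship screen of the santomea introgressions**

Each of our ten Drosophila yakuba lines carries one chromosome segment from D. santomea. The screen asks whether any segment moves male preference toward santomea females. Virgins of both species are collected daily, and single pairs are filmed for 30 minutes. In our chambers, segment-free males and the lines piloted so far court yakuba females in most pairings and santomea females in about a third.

1. Use females of the two pure species. F1 females are needed as a substitute when males reject the donor so completely that one segment cannot produce any visible courtship. Our males already court santomea appreciably, so a shift has room to show.

2. Assign half of each line's males to each species, and run both halves in the same sessions so that daily variation affects them equally.

3. Record a male as courting if he courts in at least three of the 30 minutes. This keeps passing encounters out of the count.

4. Calculate each line's fraction courting santomea minus its fraction courting yakuba. Having both rates helps distinguish altered preference from general inactivity.

5. Compare the two rates by Fisher's exact test, with Holm correction because ten lines are being tested. Look for positive differences that stand apart from the rest of the panel.

6. Repeat promising lines with fresh males before mapping further. Log the others as having no detected effect, since modest shifts can be missed.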